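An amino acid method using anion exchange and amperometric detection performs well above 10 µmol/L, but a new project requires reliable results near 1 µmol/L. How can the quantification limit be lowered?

Start by putting more sample on the column and calibrating specifically for the low range. With integrated pulsed amperometry, 1 µmol/L is realistic for most amino acids, since a 25 µL injection delivers 25 pmol. Dilute less or increase the injection toward 25 µL on a 2 mm column, watching for salt distorting early peaks. Use standards at 0.25, 0.5, 1, 2, 5 and 10 µmol/L with 1/x weighting.

To find what else limits you, run a blank, a 1 µmol/L standard and a sample spiked at that level.

If the standard is lost in noise, prepare fresh eluents with 18 MΩ·cm water and electrochemical grade sodium acetate, and keep them under inert gas. Confirm that you're using the amino acid waveform, then replace an aging gold or reference electrode.

If the blank has peaks, contamination sets your limit and larger injections may not help. Wear gloves, rinse vials and filters, and test the water, particularly for serine and glycine. If you need arginine, use polypropylene vials throughout. It is barely retained, and unwashed glass can add a coeluting peak that rivals a 1 µmol/L standard and grows during storage. Vials may differ, so test water in yours, both fresh and after your longest holding time.

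If only the spiked sample is poor, suspect the matrix. Sugars often coelute, so adjust the initial hydroxide concentration or remove them by cation exchange, checking recovery.

Confirm the new limit with six matrix spikes on each of three days, aiming for 80 to 120% recovery and a CV below 20%. If some analytes still fall short, use AQC derivatization with fluorescence detection, or LC-MS/MS for difficult matrices.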